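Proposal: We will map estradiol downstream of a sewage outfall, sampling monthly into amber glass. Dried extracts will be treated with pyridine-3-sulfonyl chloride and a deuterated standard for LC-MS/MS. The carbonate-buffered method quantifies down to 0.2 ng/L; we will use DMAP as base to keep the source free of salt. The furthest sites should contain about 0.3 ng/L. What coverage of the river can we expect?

Review: The proposal changes one ingredient of a reaction while quoting the sensitivity of the original recipe. A substitute with a good general reputation can still give less product in a particular reaction. A labelled standard reacting alongside suffers equally, so concentrations look right while the weakest samples become unmeasurable.

The substitute here is DMAP, which gives roughly 40% of carbonate's yield with this reagent. The evidence is limited, but at unchanged noise I would expect a limit near 0.5 ng/L. The furthest sites would fall below it, and the mapped plume would end too soon.

I recommend quinuclidine, which matches carbonate, possibly because it is a stronger base than DMAP. Add the free base in acetonitrile, enough to neutralize the HCl released, plus another equivalent if the reagent is a hydrochloride. Try 60 °C for 15 minutes, confirming these conditions for this reagent. Before sampling, derivatize equal spikes with quinuclidine and carbonate, desalt both identically, and aim for equal absolute peak areas. Then establish the limit in river extract.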